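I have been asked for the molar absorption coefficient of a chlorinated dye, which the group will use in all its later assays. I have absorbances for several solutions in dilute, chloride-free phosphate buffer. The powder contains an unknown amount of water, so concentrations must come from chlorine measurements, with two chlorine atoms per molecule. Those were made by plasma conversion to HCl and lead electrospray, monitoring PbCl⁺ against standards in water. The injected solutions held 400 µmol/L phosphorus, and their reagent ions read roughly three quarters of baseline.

Any error in chlorine goes straight into my coefficient. I could scale the signal up by the missing reagent ions, but lead is selective for chloride, and the PbH₂PO₄⁺ formed from this buffer probably still ionizes HCl. I expect the true signal loss to be about a third of the reagent loss. Scaling would make my concentrations roughly a fifth too high and the coefficient correspondingly low, biasing every later assay.

I will first make sure lead is the right reagent, using aqueous formation constants as a guide to its gas-phase preferences. I want a multiply charged metal with a first chloride log K greater than 1 and greater than that for nitrate, without strong hydrolysis. Plasma HNO₂ means I should look up nitrite too. For any alternatives, I will compare sensitivity and reactivity, dividing sensitivity by the summed reagent ions and their hydrates to get the latter. I expect to stay with lead.

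The essential job is a buffer series at one known chlorine concentration, running from zero to 500 µmol/L phosphorus. It will give me S, the response as a fraction of the clean standard's, and f, the fraction of original reagent ions surviving. Wide scans will show which new lead ions form. If I need intermediate values, I will fit S ≈ f + α(1 − f), where α describes how reactive the converted ions appear relative to the originals. That relation is unvalidated, so I cannot borrow α from another setup or matrix.

My expectations rest on model compounds in a single laboratory, so I will also spike the dye solutions and check recovery. Blanks will reveal any chloride in the lead electrolyte that might obscure my weakest solutions.

Then I will divide blank-corrected chlorine by S, halve it, and allow for dilution to get the dye concentration, c. The coefficient follows from ε = A/(cl), with absorbance A and path length l.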